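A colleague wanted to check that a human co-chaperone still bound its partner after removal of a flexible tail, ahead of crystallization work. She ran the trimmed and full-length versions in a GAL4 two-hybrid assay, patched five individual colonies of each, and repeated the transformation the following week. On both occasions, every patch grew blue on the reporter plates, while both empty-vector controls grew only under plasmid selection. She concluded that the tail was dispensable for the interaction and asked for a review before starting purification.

Her conclusion is sound, and she should begin purification.

The question for a reviewer is whether any part of the claim rests on a few colonies failing to respond. Certain real interactions turn on the reporters in only a small share of co-transformants. Had the trimmed protein given five blank patches, declaring the tail essential would have been premature, and she would have needed about 100 individually scored colonies with matching controls.

In her experiment, however, the trimmed protein gave a response in every colony. The controls exclude activation by either fusion alone, and the second transformation shows that the result is reproducible. There is no missed interaction for a bigger grid to uncover.

She should record the counts for each transformation, keep photographs of the test and control plates, and write that the tail is not required for interaction in yeast. She should avoid saying that affinity is unchanged, since proteins with different affinities can give equally blue patches. The usual check that the purified partners run together on gel filtration is a sensible next step toward crystallization.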